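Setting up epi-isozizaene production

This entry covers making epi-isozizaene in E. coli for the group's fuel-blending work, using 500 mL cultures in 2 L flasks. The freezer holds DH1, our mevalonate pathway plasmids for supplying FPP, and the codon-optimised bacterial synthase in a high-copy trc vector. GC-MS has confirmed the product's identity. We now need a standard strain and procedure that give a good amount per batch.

1. Reclone the synthase alone under T7 on a ColE1-type plasmid. This matters most, because trc can make so little enzyme that about two-thirds of the attainable titre is lost. A strong ribosome-binding site is no guarantee against this.
2. Obtain DH1(DE3), as our stock strain cannot transcribe from T7.
3. Choose the p15A, lacUV5 arrangement for the pathway. Supply should stay moderate because unused FPP inhibits mevalonate kinase.
4. Before adjusting media, test against trc in the same background across several IPTG doses. The benefit is established for few enzymes and only in batch culture.
5. Assay every 24 hours for three days. Multiply overlay concentration by the overlay-to-broth volume ratio, allowing for evaporation, which otherwise inflates the result.
6. Grow the better strain in 500 mL of Terrific Broth with 4% glycerol under 100 mL of nonane, for 72 hours at 30°C after induction. This recipe works but may not be optimal.
7. Dry the overlay, concentrate it under reduced pressure and purify on silica with hexanes. Nonane comes off far more readily than dodecane.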